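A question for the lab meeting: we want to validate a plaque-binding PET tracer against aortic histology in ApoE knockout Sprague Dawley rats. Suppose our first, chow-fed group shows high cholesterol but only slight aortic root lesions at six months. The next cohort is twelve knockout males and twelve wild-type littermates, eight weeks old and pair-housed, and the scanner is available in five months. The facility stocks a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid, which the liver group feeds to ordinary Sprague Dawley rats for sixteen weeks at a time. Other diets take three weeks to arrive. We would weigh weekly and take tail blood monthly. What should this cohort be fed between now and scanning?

Chow gave only slight root lesions at six months, and these rats will be about seven months old at scanning. Staying on chow would probably leave too little plaque for PET to resolve, so I want a dietary push that they can sustain.

The Paigen diet is on the shelf, and the liver group's sixteen weeks sounds reassuring. But their rats have ApoE and can clear remnant lipoproteins. Ours are already hypercholesterolaemic on chow. Cholic acid increases cholesterol absorption and suppresses its conversion to bile acids, weakening a major escape route in animals whose clearance is already crippled. With 1.25% cholesterol, I see a real risk of extreme lipaemia, liver injury and deaths before the scanner is free, although results on how well knockout rats survive such diets differ between laboratories. Tolerance in ordinary rats speaks mainly for our controls, and we would be feeding for over twenty weeks.

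Would monitoring make that acceptable? Weekly weights and monthly blood could miss a rapid decline, and an enlarging liver can disguise wasting. With twelve knockouts, even a few losses would hurt the comparison with histology. Diluting the diet with chow would only mean guessing at a safe cholate dose.

The delivery delay bothers me much less, because it still leaves about eighteen weeks of feeding. Omitting cholate may give smaller plaques, but modest lesions in animals that reach the scanner are still informative. Pair housing is no obstacle if everyone eats the same food, and the wild types should remain essentially free of plaque, making them useful diet-matched controls.

I would order a cholate-free Western diet today, with about 21% fat and 0.2% cholesterol, keep all twenty-four rats on chow until it arrives, and then feed it to both genotypes until scanning. My one added precaution is to measure liver markers alongside lipids in the monthly blood, with stopping limits agreed with the vet. I am fairly confident this gives the better chance of an intact, usable cohort, but only moderately confident that the plaques will be large enough to image well.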